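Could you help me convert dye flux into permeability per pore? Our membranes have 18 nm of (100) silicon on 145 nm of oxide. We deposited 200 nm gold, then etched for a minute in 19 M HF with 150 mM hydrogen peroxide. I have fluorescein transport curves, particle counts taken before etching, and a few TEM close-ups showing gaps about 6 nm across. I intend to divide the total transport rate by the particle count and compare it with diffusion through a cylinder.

Establish the shape of those openings before dividing. With 150 mM peroxide, gold on such thin silicon can move sideways despite the large HF excess. A 6 nm gap may belong to a slit a micrometer long, and treating it as a cylinder would greatly understate the open area.

1. Image regions several micrometers across by SEM. If you find slits, those membranes cannot support your model.
2. Remake them with roughly 20 mM peroxide, using fresh water, 49% HF and 30% H2O2 in a 160:320:1 volume ratio. Shield the backside oxide and use a 10–20 µL drop for a minute. This acid can be fatal on skin, so follow full HF procedures.
3. Inspect again, because the recipe has limited support. Should slits persist, halve only the peroxide.
4. Count circular undercuts by differential interference contrast. With your oxide thickness, those wider than 180 nm indicate open channels.
5. Divide the molar transport rate by that count and by the concentration difference across the membrane. Use TEM diameters from the new pores for your cylinder comparison.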